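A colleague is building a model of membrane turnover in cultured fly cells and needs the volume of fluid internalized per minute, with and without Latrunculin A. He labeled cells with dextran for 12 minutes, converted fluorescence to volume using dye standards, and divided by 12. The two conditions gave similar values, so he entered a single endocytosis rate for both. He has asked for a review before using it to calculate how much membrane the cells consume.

Dextran in a cell is the balance of continuous entry and continuous release. Fly cells can shed roughly 40% of their load in five minutes, so dividing by 12 omits much of the traffic. Latrunculin A also slows release, allowing similar totals even when entry falls by more than half. His model could therefore underestimate control turnover and miss the drug effect.

He should take the entry rate from individually timed 1-minute pulses of 1–2 mg/mL dextran. Pulses of 3, 5 and 10 minutes, all with 30 minutes of total drug exposure, will reveal whether an early deficit fades.

He also needs an exit term for each condition. He should load untreated cells for 2 hours, wash, chase in drug or vehicle, and sample closely for 5 minutes. The initial fractional loss per minute estimates k, and the entry pulse should be shorter than 0.2/k.

These timings have been little tested across lines, so he should confirm early linearity himself. Membrane consumption should then be calculated from entry, separately for each condition.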